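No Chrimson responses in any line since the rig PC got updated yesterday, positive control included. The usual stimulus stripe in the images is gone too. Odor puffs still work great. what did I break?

Probably nothing is broken, but the LED almost certainly isn't firing. The stripe is stimulus light leaking into the detector, so losing it along with every Chrimson response points to missing light, while the odor responses show that the flies and imaging are fine. Most likely the update changed the DAQ device name or COM port, or reset your stimulus settings.

First, with the PMTs off, switch the LED driver to manual or continuous mode and look for light on a card at the sample position. If it lights, the problem is the command. Open Device Manager, or NI MAX for National Instruments hardware, and compare the device name or port with what your software expects. Correct any mismatch, then check that the right configuration is loaded, the output is enabled and the amplitude isn't zero. If the device is missing or flagged, reinstall its driver.

If the LED stays dark in manual mode, check its power, current limit and cable, since something may have been knocked loose. Either way, return it to external trigger or modulation mode afterward. Some controllers lose that setting on restart, which could be the whole problem.

If it still won't trigger, put a scope or multimeter on the command output and send a long pulse from the DAQ test panel. A pulse that lights the LED puts the fault in your protocol or its start trigger. Voltage without light points to the BNC cable or driver input, and no voltage points to the channel or DAQ driver. As a fallback, roll back the update, or drive the LED from a pulse generator triggered by acquisition start.

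Once the stripe returns, measure power at the sample and run one positive control, because the intensity may have reset too. Mark the Chrimson trials since the update as invalid, and save a copy of the working configuration off that PC.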